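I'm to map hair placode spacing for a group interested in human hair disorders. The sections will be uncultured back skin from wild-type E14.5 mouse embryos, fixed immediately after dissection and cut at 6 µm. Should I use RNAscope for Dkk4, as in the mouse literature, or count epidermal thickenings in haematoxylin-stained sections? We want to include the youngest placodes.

RNA decay is the usual objection to hybridisation, but immediate fixation takes care of that.

I would also be trusting a marker on the strength of someone else's tissue. That can fail when the species changes, because matching structures needn't express matching genes. DKK4 is an example: for unknown reasons it is essentially undetectable in uncultured human fetal placodes, so a count based on it would miss them.

That failure requires a move between species, though, and only our motivation is human. The sections are embryonic mouse skin, exactly where Dkk4 stains abundantly. Counting thickenings would risk overlooking young placodes that have barely changed shape.

I'll use the mouse Dkk4 probe with the routine kit controls, and measure the distances between positive patches.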